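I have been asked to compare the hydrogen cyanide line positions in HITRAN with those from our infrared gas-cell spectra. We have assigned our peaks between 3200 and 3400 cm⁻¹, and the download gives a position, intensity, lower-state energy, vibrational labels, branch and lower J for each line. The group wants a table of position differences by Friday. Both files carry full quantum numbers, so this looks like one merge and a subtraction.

That merge trusts the P/Q/R letters, which can be wrong on many otherwise sound lines. An upper J that is off by one would fake a discrepancy of roughly 3J cm⁻¹. I will first trace the parent list through the reference codes and pair lines by exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, using matching conventions. Where upper labels disagree, I will adopt the J and parity of the allowed, trusted level that reproduces E″ + ν, keeping the originals. Then I can merge on the repaired labels, with no wavenumber window.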